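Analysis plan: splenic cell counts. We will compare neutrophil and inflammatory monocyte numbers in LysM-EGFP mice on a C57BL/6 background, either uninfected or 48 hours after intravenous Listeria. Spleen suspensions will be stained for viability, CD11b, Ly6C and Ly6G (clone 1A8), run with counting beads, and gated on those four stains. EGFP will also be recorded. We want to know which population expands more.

At this stage of listeriosis, splenic neutrophils and monocytes have such similar EGFP levels that naming them by brightness mislabels cells. Here, however, antibodies supply the identities, and 1A8 distinguishes neutrophils from monocytes whatever their green signal. There is therefore no need to pool the populations.

Among live CD11b-positive singlets, we will count Ly6G-positive events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. We will convert these to cells per spleen using the beads and compare each subset between groups as planned.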